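What if your control does part of the treatment's job? Fly geneticists silence neurons with a toxin, and give control larvae a disabled version. Yet that version can also weaken attraction to pheromones, possibly through indirect toxicity. Measured against it, the total loss of attraction looks too small.

Or take narcoleptic mice, whose sudden collapses you hope to prevent with a drug. Just implanting a brainstem tube and infusing vehicle can almost stop the attacks, perhaps through stress. In both cases, the baseline has already moved where the treatment was meant to go.

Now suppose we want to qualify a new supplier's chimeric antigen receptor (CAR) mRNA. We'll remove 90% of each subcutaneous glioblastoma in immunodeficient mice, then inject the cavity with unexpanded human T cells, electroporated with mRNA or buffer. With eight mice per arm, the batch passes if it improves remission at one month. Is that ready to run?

Look at what the controls receive: a substantial intervention, whose every success gets subtracted from the treatment's. The mock T cells are our disabled toxin, and surviving tumors, like those attacks, may become too scarce to count. We could reject perfectly good mRNA.

In fact, unexpanded cells without a CAR can clear roughly 80–100% of these remnants. That estimate is thin, and the cause is unresolved. So change the pass criterion. Image after surgery and every two days, and make the change in log bioluminescence over days 2–8, against same-donor mock cells, your primary endpoint. Consider expanding the cells for five days, which lowers background remission. With two expanded doses, CAR cells act before control regressions begin, around day 8. If you keep unexpanded cells, confirm that window in a pilot first.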